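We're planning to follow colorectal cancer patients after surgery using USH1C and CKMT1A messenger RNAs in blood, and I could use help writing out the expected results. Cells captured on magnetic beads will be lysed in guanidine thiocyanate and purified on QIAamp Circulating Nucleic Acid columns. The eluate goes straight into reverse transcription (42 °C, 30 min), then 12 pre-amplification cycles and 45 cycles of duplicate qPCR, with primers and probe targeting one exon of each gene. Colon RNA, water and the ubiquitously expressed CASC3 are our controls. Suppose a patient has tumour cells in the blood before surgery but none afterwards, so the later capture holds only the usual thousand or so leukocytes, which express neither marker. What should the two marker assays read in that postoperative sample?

A leukocyte carried along on the beads transcribes neither marker, but its nucleus still holds two copies of each gene. Guanidine thiocyanate breaks the cell open within moments, inactivates its nucleases and frees that DNA. A thousand cells release roughly 6 to 7 ng, containing about 2,000 copies of each target.

The DNA next meets a silica column designed to recover both DNA and RNA, so it binds, survives the washes and elutes. No DNase is applied, and half an hour at 42 °C leaves it intact. Once denatured in pre-amplification, it offers the same primer and probe sites as cDNA, because each amplicon lies within one exon. Twelve cycles then multiply it up to about 4,000-fold.

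Losses would have to leave less than about one copy per reaction to give a negative result. Even if only a tenth reached pre-amplification, roughly 200 copies would remain. The controls would not expose this, since water stays blank while colon RNA and CASC3 are positive as expected.

Both marker assays should therefore read clearly positive despite the absence of tumour cells, at a Cq of very roughly 18 to 26 depending on recovery and dilution. This would mimic residual disease and could obscure the postoperative fall. Before patients are followed, the protocol needs DNase treatment and preferably exon-junction assays checked against genomic DNA, including the near-identical CKMT1B. Controls without reverse transcriptase and healthy-donor captures should go through pre-amplification too. Only once those are negative should the expected result be written as undetected.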